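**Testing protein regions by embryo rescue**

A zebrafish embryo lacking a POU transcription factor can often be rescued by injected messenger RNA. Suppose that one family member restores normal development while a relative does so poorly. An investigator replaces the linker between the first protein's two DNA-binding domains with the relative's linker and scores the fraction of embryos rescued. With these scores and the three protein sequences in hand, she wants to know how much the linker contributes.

Such scores usually come from chimeras designed by counting backward from a conserved homeodomain position and trading equal numbers of residues. However, the homeodomain opens with a basic cluster whose length can vary. When the donor's is longer, its leading residue travels with the linker, and the rescue score reflects two changes.

The remedy is to treat each cluster as indivisible. Identify the full arginine and lysine run in each parent, regardless of domain annotations. Align both ends, leaving a gap within the shorter run. The donor piece should begin after the last structurally equivalent residue of the upstream domain and stop just short of the donor's cluster. Join it to the recipient's complete cluster, even if the protein's length changes, and inspect both junctions.

Where a residue's assignment is doubtful, inject versions containing and lacking it alongside wild type, at comparable protein levels. Only their shared defect belongs to the linker. One residue may turn weak rescue into none, although the evidence comes from a single mouse protein pair, so this comparison is needed in fish.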